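Abundant viral reads from a culture-adapted reovirus control seem, at a glance, to prove that a sequencing preparation works. Field isolates treated the same way can give very few, possibly because their titers are lower. Part of what looks like the method's performance belongs to the sample used to test it.

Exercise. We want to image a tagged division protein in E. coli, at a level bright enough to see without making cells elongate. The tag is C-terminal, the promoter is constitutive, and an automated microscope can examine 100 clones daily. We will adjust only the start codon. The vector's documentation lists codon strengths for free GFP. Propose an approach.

Solution. Those ratings were obtained on a substitute, and so partly describe the substitute. Free GFP is the well-behaved control, while the fusion, which begins with different coding sequence, is the field isolate. Here the surprise can go either way: a “weak” codon may elongate cells, and a “silent” one may be ideal.

The same start codon can be severalfold stronger or weaker on another gene, upsetting the ranking. Make the fusion with NNN at its start, and screen for visible signal and normal length. One day's 100 clones give a 99% chance of success if three codons are acceptable. Sequence the hits, rebuild them and image again.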